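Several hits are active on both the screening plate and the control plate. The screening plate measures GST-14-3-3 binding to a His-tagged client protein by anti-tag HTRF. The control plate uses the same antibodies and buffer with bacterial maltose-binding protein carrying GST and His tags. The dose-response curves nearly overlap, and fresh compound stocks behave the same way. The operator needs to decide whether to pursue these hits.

The standard response is to discard such hits, which can lose real binders when the control's tags sit on the target or a close relative. In that case, hold them until a tag-only control has been run.

Maltose-binding protein is unrelated to either partner, so that risk does not arise here. Binding to 14-3-3 or its client cannot explain the control signal falling, and overlapping curves implicate the shared tags or detection system. Record these compounds as interference and discard them. Advance hits that spare the control to direct binding measurements.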